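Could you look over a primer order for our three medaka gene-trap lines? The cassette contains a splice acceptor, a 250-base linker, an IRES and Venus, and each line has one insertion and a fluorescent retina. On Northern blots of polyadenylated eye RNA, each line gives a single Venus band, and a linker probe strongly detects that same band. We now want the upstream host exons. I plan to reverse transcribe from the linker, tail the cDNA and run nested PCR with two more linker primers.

Go ahead with the linker primers. They sit close to the unknown exons and save the reverse transcriptase from crossing a structured IRES.

That placement fails when splicing skips the designed acceptor and uses a cryptic one near the reporter, discarding the linker while the animal still fluoresces. Primers then belong in the reporter's coding sequence. Your blots have already addressed this, because in every line the only detectable Venus transcript also carries the linker.

Choose three antisense primers within the region covered by your linker probe. Use the one nearest the IRES for reverse transcription, with the outer and inner PCR primers successively closer to the acceptor. Tail and amplify as planned, including a control without reverse transcriptase.

Sequence the products, trim away the tail and cassette bases, and align what remains to the medaka genome. The host sequence should end at a splice donor, possibly in an unannotated untranslated exon. Finish with genomic flanking PCR to establish that each insertion lies downstream of its exon and faces the right way.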